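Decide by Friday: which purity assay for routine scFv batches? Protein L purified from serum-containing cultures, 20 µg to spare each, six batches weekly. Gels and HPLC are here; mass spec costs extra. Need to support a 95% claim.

Use reducing SDS-PAGE with Coomassie staining and densitometry. All six batches fit on one gel, and it readily shows your likeliest contaminants, serum albumin and clipped scFv.

Run 5 µg and 1 µg of each batch on a 4 to 12% Bis-Tris gel in MES buffer. Include 50, 100 and 250 ng of BSA, which represent 1, 2 and 5% of the heavier load and show that you could detect impurities at those levels. Use colloidal Coomassie and scan without saturation. The main band can stain nonlinearly at 5 µg, so check the lane percentage against impurity amounts estimated from the BSA. Repeat anything between about 94 and 96%, and report the result as "at least 95% by reducing SDS-PAGE with densitometry."

Bovine IgG and kappa chains can carry through Protein L, though this is less likely with fetal serum. Reduced light chains can hide under an scFv near 25 kDa, so also run 2 µg of your first batches nonreduced, looking near 150 and 50 kDa. If a bovine IgG ELISA confirms carryover, add a Protein G step and keep the flowthrough.

The gel won't show noncovalent dimers or aggregates, which scFvs often form. If your claim means 95% monomer, or the batches go into affinity or cell assays, also inject 10 µg onto an analytical SEC column on the HPLC, reading at 214 or 220 nm in phosphate-buffered saline. I wouldn't rely on SEC alone, because albumin can overlap with scFv dimer. The gels and SEC together use 18 µg.

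Save mass spec for confirming each new construct or identifying a persistent unknown band, since it is poor at measuring percentage purity.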